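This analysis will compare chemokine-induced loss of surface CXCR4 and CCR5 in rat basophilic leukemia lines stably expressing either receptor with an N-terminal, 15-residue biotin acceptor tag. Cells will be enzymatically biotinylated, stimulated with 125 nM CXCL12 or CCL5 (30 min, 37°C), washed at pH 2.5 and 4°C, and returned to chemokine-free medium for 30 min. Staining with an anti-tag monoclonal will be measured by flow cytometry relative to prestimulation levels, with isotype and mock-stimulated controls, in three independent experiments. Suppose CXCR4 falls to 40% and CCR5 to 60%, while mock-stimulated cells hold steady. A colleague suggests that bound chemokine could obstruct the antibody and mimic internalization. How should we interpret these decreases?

We will interpret the decreases as real loss of surface receptor, about 60% for CXCR4 and 40% for CCR5, consistent with chemokine-induced internalization.

Obstruction is conceivable because chemokines contact the receptor N-terminus, near the tag. To explain these results, however, chemokine would have to remain on roughly half the receptors at staining. The pH 2.5 wash disrupts chemokine binding and strips surface ligand, and the following 30 minutes in chemokine-free medium allows any remainder further time to dissociate. Too little should be left to matter. The steady mock-stimulated signal also shows that the wash and handling do not themselves destroy the epitope or remove receptor.

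Because some receptor can recycle during the recovery period, the values represent net loss at that time and may understate the loss immediately after stimulation. We will report isotype-subtracted fluorescence as a percentage of the prestimulation level, showing all three experiments. If the difference is consistent across them, we will conclude that CXCR4 undergoes greater net surface loss than CCR5 under these conditions.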